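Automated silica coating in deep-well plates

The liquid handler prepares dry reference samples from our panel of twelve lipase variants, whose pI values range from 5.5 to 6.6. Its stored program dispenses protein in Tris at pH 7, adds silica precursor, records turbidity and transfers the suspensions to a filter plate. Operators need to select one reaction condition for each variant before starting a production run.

1. Make additive-free 50 mM glycine at pH 7.4 the starting condition, exchanging out all Tris. At these pI values, Tris may leave the filters essentially empty, whereas glycine can capture almost all the protein.

2. Assign each variant 1 mL wells at 1 mg/mL in glycine, Tris, and Tris containing 20 mM calcium chloride, with matching protein-free wells. Glycine is not widely validated, so every variant needs this check.

3. Dispense prehydrolysed tetraethyl orthosilicate at 1:50 and incubate for an hour. Check the pH along the way, since glycine offers little buffering.

4. Transfer to tubes rated for 14,500 × g, spin at that force and wash with water. Measure protein in both liquids.

5. Rank conditions by capture, which equals 1 − (protein mass in supernatant and wash)/(input mass). Do not rank by turbidity. Silica scatters light with or without lipase inside, and magnesium in particular can cloud a well while most protein remains free.

6. Run production in the best condition, using 0.7 μm glass-fibre filters. Assay the receiver plate to detect escaping protein.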